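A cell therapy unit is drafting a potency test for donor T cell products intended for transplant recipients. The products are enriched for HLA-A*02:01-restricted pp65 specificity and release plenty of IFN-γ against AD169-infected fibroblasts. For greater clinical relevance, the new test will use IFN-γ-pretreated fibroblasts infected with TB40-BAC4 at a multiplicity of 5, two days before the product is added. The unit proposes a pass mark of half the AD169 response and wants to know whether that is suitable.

Which detail matters most? A2-restricted pp65 cells first meet a clinical-like strain at 48 hours. Even good products may then read background, despite pretreatment and the absence of US2, US3 and US6.

Why not halve the AD169 response? AD169's plentiful pp65 probably masks suppression by US11, making it an unreliable benchmark.

What should precede any pass mark? Confirm infection, test undiluted supernatants and calculate (infected − uninfected) / (peptide-loaded − uninfected). Pilot timing, dose and effectors separately, since outcomes differ across laboratories and engineered cells present from infection can respond.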